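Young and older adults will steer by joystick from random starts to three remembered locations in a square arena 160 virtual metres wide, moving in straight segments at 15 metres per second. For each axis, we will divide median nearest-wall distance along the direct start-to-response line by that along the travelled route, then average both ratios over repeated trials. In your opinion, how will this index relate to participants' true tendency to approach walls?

The direct line shares its endpoints with the travelled route, so starting near a wall or misremembering a location affects both terms and largely cancels. Straight travel gives 1, detours towards walls raise the ratio, and detours towards the centre lower it. Could tiny denominators distort the average? That would require at least half a route to lie very close to a wall in an arena 160 metres wide, which is itself strong wall approach. Such trials would stretch the upper end of the scale in the appropriate direction. The index should therefore rise with participants' true tendency to approach walls en route, and give a reasonable ranking in both age groups.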